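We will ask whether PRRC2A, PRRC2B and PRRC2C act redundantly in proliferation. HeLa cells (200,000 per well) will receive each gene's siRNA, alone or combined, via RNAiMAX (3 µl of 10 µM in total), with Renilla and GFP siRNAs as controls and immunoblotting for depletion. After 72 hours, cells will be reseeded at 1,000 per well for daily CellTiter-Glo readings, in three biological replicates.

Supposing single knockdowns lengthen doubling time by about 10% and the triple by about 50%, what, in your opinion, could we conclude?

Your comparison depends partly on whether the slowing comes from losing PRRC2 proteins. Each siRNA can repress unintended transcripts through its seed sequence, which neither the Renilla and GFP controls nor the immunoblots would reveal. That could plausibly contribute to a 10% effect. It is a less convincing explanation for the triple, because you hold total siRNA constant, so each sequence is present at a third of its single dose. The singles already limit how harmful each sequence is alone. To produce 50%, their off-target effects would need to account for nearly all the single phenotypes, survive dilution and then reinforce one another. That is possible, but less likely than an effect of removing three related proteins.

The other issue is what you would expect without redundancy. A 10% longer doubling time means a growth rate about 9% lower. Three independent effects of that size would lengthen doubling time by roughly 33–38%. Your 50% exceeds this, though modestly, and singles of 13–14% would close the gap. Compare the triple with that combined expectation when you fit the growth curves.

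Provided the blots confirm depletion of all three, I would conclude that the PRRC2 proteins together support HeLa proliferation, with partial redundancy the likeliest reading: cells tolerate losing any one but slow substantially when all are depleted. The data would not establish strong synergy or full interchangeability. Rescuing the triple with each siRNA-resistant paralogue would be the natural next step, confirming specificity and showing whether one can stand in for the others.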